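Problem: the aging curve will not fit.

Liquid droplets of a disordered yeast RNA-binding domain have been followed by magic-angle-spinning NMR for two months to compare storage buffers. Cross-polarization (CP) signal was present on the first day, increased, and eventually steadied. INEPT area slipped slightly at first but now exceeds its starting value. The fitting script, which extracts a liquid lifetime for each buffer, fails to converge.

The likely fault is a model that forces INEPT to decay. Remaining liquid protein probably tumbles faster as droplets age, which can strengthen its signal even after CP stops growing. Early CP is also plausible, because solid can develop within hours.

1. Remove the decay constraint and retain the late points. Compare buffers using separate CP and INEPT curves, with independent early slopes.
2. Confirm that the rise exceeds session scatter of about 10%, and look for narrower lines or newly resolved J multiplets.
3. Measure proton and carbon transverse relaxation times (T2H and T2C) in young and old samples. With total transfer delays tH and tC, the mobile population is approximately proportional to area / exp(−tH/T2H − tC/T2C). A rise that vanishes after correction needs no additional liquid to explain it.
4. Rule out breakdown and dissolution. Inspect parallel samples for surviving droplets, and run their supernatants on gels to detect fragments or accumulating full-length protein.

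Experience elsewhere is inconsistent, so verify this explanation in each buffer, and continue sampling while either signal changes.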